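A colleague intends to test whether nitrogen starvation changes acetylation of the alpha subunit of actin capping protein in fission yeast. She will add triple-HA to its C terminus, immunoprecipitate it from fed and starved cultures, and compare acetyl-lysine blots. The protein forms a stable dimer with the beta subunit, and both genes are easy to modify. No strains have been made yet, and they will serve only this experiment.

The tag would sit on the very subunit being measured, although a stable partner could carry it just as easily. That arrangement causes trouble for the budding yeast septin Shs1, whose acetyl-lysine signal is much weaker with C-terminal GFP or even triple-HA. Capping protein has not been shown to behave this way, but a small tag is no guarantee of safety, and a faint band could persuade her that there is nothing to study.

Since she must build a strain anyway and has no later use for tagged alpha, the precaution costs almost nothing. She has no need for a preliminary comparison of tagged and untagged forms.

She should tag the beta subunit and use it to collect the dimer from both cultures. The gel must separate native alpha from the bait and any antibody chains, and a pulldown from cells lacking alpha will confirm its position. She should then divide alpha's acetyl-lysine signal by its silver-stained amount and use that ratio to compare fed and starved dimers.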